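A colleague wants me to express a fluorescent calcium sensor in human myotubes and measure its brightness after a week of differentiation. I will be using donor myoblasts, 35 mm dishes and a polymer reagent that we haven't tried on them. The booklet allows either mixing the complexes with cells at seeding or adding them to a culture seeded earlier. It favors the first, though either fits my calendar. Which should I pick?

Getting DNA in is only half of this job, because the sensor is no use to us unless the cells then fuse. In the mouse C2C12 line, giving a polymer reagent to suspended cells can result in weak expression and cultures that look badly differentiated, whereas attached cells express much better. The reason hasn't been established, and I can't assume that human cells and our reagent will do the same. But seeding ahead costs me next to nothing, while a failure would cost a week and a vial of donor cells.

I also have to keep the layer covered. If the transfection mixture goes on in place of the medium, I will start at about 400 µL per dish, since 200 µL can give less expression. The DNA-to-reagent ratio can come from the booklet.

Should we ever need to transfect at seeding, I will first compare it with attached transfection and with cells replated without complexes, scoring fusion and brightness on day 7. For this run, I am seeding ahead and transfecting at about 95% confluence.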